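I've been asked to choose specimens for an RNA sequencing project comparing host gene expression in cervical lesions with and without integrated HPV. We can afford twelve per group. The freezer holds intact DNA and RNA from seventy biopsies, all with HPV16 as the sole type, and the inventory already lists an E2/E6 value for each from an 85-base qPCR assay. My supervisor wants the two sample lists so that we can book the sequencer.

First I must retest the DNA across all of E1–L1, late genes included, using five adjoining 1–2 kb amplicons. The inventory values cannot register breaks outside those 85 bases, so trusting them could put integrants in my comparison group and blur the expression differences. I'll quantify each segment against an E6/E7 product of matching length and let the lowest ratio decide. Any segment at or below 0.9 suggests integration, provided intact controls stay above that. Only biopsies that keep all five segments qualify for my presumed episomal twelve.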